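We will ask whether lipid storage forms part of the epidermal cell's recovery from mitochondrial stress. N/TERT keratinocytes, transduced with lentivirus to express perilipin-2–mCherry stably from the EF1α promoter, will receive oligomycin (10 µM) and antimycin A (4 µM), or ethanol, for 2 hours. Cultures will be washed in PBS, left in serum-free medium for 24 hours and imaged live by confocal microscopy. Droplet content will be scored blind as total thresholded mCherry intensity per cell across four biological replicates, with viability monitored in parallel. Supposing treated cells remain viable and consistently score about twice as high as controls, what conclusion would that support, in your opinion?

The measurement relies on perilipin-2 coating lipid droplets and being largely degraded when it has no droplet to occupy. Because EF1α drives expression constitutively, thresholded mCherry should mainly follow the amount of droplet surface available. Recovery in serum-free medium also makes uptake of serum lipid an unlikely explanation for a rise.

Could the reporter itself create the result? Extra perilipin-2 can shield droplets from lipolysis and raise their baseline abundance, but the ethanol controls carry the same construct. That shielding could alter the size of the difference, yet the treatment would still have to change lipid handling to produce it. Mislabelling would require stress to generate enough bright, lipid-free structures to match the entire control signal. This is unlikely for a protein that is unstable away from droplets, in viable cells imaged a day after treatment. More droplets is the much simpler explanation, since blocking respiration restricts fatty acid oxidation and leaves fatty acids to be stored as triglyceride.

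Blind scoring and consistency across four biological replicates make the difference credible, although twice the coat signal need not mean exactly twice the lipid mass. Whether storage helps the cells recover is a further question, which blocking droplet formation would address.

The result would support the conclusion that keratinocytes surviving this mitochondrial stress have substantially more lipid droplet content 24 hours later, consistent with lipid storage being part of their response.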